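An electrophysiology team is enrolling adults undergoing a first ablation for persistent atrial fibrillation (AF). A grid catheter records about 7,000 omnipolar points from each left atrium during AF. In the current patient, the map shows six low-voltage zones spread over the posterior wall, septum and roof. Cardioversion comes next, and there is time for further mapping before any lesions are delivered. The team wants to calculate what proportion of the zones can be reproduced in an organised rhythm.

The essential step is to obtain a reference paced at 250 ms as well as one at 600 ms. The reason follows from three ways a small electrogram can arise.

First, tissue may generate little voltage at any rate. It will read low in AF and at 600 ms, so call its count F, for fixed.

Second, tissue may conduct poorly and lose voltage only when recovery time is short. It will read normal at 600 ms and low at 250 ms. Call these zones functional, with count R.

Third, disorganised activation or measurement error may shrink the signal. Such zones should read normal at both paced rates. Since that pattern does not prove the cause, call them unconfirmed, with count U.

It follows that the reproduced fraction is (F + R) / (F + R + U). Slow pacing alone reveals only F and the sum R + U. Because R typically makes up around nine-tenths of that sum, calling it all artefact is mostly wrong. It is indeterminate.

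To isolate rate, acquire both complete bipolar maps before ablation with an unchanged catheter, settings and stimulation site. Start slowly, because rapid stimulation can reinduce AF. The tissue must follow the stimulus, so require 1:1 capture, pausing if pressure drops. Anyone unable to sustain 250 ms needs separate analysis at their fastest tolerated interval, since R may be undercounted.

To compare like with like, sample equally densely, pair points within 3 mm along the wall, and define low as under 0.5 mV and very low as under 0.2 mV everywhere. Report all three counts.

This reasoning predicts that AF voltages will match the fast map better, and that functional sites will slow disproportionately. Check both, then vary the required overlap and pacing site. Nothing here demonstrates fibrosis or ablation benefit, and the proportions may differ in paroxysmal AF, ablated atria or bipolar AF maps.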